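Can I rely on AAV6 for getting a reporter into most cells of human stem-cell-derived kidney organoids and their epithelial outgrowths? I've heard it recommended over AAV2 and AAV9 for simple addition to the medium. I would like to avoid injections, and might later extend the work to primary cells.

It is the right first choice. At matched doses, AAV6 labels these cultures broadly by 72 hours, whereas AAV2 is weak and AAV9 barely registers. Those two also do badly on monolayers, so penetration isn't the whole problem. Another differentiation protocol or primary cells could change the ranking. For those, compare AAV6 with your usual serotype, using the same GFP cassette and dose plus an untreated control, before buying in bulk or injecting. For your organoids, start with a small aliquot of AAV6 at 100,000 vector genomes per cell and look on day three.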